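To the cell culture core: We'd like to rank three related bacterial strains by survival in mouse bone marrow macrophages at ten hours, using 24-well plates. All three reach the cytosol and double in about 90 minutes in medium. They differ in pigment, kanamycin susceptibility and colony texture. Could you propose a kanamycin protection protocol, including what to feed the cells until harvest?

Thanks for the details. The delicate part is the long wait, because protection by a host cell is not absolute. Whatever is dissolved in the medium is sampled continuously, and a compound that reaches the interior can sort its inhabitants by their tolerance of it. With kanamycin present all day, your ranking could simply reproduce the order of drug susceptibility.

We therefore advise against a maintenance dose. Even 20 µg/ml, which may scarcely kill free bacteria, can depress intracellular counts unevenly over seven hours, probably because macrophages pinocytose it.

We'll first run killing curves in culture medium and choose the lowest dose that eliminates all three strains within two hours. After a one-hour infection and three washes, we'll apply that dose for two hours. Each well then gets three 1 ml washes, and is either lysed for the baseline or fed 500 µl of warm, antibiotic-free complete medium. We'll plate supernatants at three, six, eight and ten hours, and report those counts beside the lysates so that you can see whether extracellular growth stayed minor.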